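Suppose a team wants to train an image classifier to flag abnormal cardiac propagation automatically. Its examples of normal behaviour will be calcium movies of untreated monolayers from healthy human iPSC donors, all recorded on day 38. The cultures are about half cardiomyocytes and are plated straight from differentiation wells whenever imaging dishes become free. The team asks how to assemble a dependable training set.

Reliable labels depend first on the plating calendar. Unpurified cells lifted after about day 20 often rebuild fragmented sheets, however healthy the donor, so the classifier could learn that broken waves are normal. A shared recording age does not prevent this. Fix one plating day within days 12-18, and grow each sheet in its imaging dish until day 38, always allowing at least 10 days for recovery. This window has had little testing across donors, so compare each line's paced maps with undissociated cultures of equal age before labelling them normal.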